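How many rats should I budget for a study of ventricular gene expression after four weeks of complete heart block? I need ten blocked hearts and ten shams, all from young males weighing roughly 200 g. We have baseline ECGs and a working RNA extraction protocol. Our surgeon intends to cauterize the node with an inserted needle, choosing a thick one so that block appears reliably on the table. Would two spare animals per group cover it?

Fix the electrode before fixing the number. A live needle tends to weld itself to the myocardium and tear it on exit, so bleeding could take half your animals or more. A thicker needle improves immediate block without solving that. You can destroy the node from the surface, provided the tip is small: one measuring 2 mm usually catches the aorta and kills the rat.

With approved anesthesia, ventilation and analgesia in place, proceed as follows.

1. Round and polish the end of a straight wire, 0.8 mm in diameter and about 3 cm long. Attach it to the monopolar pencil with insulating tape.
2. Enter the right chest between ribs three and four. Move the right auricle aside with a pointed cotton swab, since forceps and sutures can slip or draw blood.
3. Locate the fat pad between the auricle and aortic root. Touch the tip lightly to the muscle between pad and aorta. **Do not pierce the muscle or contact the aorta.**
4. Coagulate at 20 W for 5 seconds or 25 W for 3 seconds, piloting these settings on your generator.
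5. Look for a slow, regular escape rhythm unrelated to the P waves. Repeat once if there is no block after a minute.
6. Monitor closely for two hours, when death or returning conduction is likeliest. If bleeding occurs, inspect tip width, polish and aortic clearance.
7. Record five-minute ECGs at weeks one, two and four, accepting that these can miss intermittent conduction. Compare nodal trichrome staining with unpowered shams, and expect fibrosis and a lower ejection fraction.

For the budget, divide ten by the fraction of all operated rats that are alive and blocked at four weeks. Provisionally assuming four in five gives thirteen, plus shams. That assumption rests on limited evidence, and results differ among labs, with needles working in some. Replace it with your own pilot figure.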